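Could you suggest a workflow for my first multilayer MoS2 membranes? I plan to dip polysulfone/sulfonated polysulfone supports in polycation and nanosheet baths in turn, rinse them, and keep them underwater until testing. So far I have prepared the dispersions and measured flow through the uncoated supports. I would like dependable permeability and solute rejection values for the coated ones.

Add one step before storage: dry the rinsed membranes at 60 °C for 10 minutes. If they go straight into water, the electrostatic attraction may be too weak to stop part of the coating from drifting away. Do not take them to full dryness, which makes the support lose its permeability.

For assembly, use about nine bilayers, as more than twelve or so tend to delaminate. Allow each layer about 15 minutes at 0.5 g/L and pH 7, followed by a rinse. Pick a sheet-shaped polycation sized like your MoS2. Heating should then cost around a fifth of your permeability, about half the penalty with free polymer.

The adhesion benefit has only been assessed visually under one condition, so soak heated and unheated pieces and watch for brown flakes. Settle on the lightest treatment that prevents them. Determine volume/(area × time × pressure) for both groups and for matching uncoated controls, reading any extra loss in coated pieces as possible restacking. Because damaged films also flow well, verify steady-state polyethylene glycol rejection before and after storage.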